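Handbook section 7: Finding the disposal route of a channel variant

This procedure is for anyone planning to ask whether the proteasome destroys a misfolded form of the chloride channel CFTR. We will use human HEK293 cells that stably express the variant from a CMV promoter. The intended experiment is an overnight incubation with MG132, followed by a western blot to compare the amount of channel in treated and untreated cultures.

A band reflects both how fast a protein is made and how fast it is removed, so it reports degradation only if synthesis holds steady. A constitutive promoter doesn't guarantee that. In chicken LMH cells expressing serum amyloid A from CMV, 50 µM MG132 for 24 hours lowers the transgene's mRNA and sharply depletes its protein. Whether CFTR in HEK293 cells responds this way is unsettled, so start with these steps.

1. Plate matched wells for RNA and protein for every condition, including vehicle. Each lane needs its own mRNA measurement.
2. Count viable cells at harvest. Toxicity is one possible reason for losing a transcript.
3. Treat the RNA with DNase and run RT-qPCR for the transgene. This is the step that matters most, and DNase keeps the construct's DNA from being counted as message. An endogenous transcript is no substitute, since it can stay level while the transgene falls.
4. Inspect raw reference-gene Ct values at equal RNA input before normalising. A shared decline disappears in a ratio.
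5. Blot for CFTR and polyubiquitin. Accumulated polyubiquitin shows that the inhibitor worked.
6. If mRNA or viability drops, first try 1–10 µM for 2–8 hours. You want polyubiquitin to build up while both are preserved, although such a window may not exist. Epoxomicin, a more selective inhibitor, is also worth trying with the same RNA measurement.
7. Interpret the blot last. With an inhibited proteasome, healthy cells and steady mRNA, read a stronger band as evidence of proteasomal degradation. If mRNA and protein fall together, the weaker band neither supports nor excludes it, because there was less message to translate. In that case, set band intensity aside and measure turnover with a short chase.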